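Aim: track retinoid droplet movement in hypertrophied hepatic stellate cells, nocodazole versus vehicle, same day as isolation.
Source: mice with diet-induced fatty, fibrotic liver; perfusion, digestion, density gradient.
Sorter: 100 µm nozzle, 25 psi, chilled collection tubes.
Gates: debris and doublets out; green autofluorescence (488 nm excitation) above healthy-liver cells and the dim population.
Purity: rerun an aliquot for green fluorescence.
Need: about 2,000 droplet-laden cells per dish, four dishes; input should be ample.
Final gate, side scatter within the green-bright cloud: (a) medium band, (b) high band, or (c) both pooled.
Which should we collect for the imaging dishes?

Side scatter rises with internal granularity, so the high band should hold the cells richest in droplets. With only about 8,000 cells needed and ample input, pooling offers no useful gain in yield.

Suppose the high band is collected and the rerun shows excellent green purity. Intact stellate cells could give that result, but so could other things. Retinoids are best excited in the ultraviolet or violet, and green emission under 488 nm light is not specific to them. Fatty, fibrotic liver contains macrophages loaded with lipid and autofluorescent pigment, which can be buoyant, bright and highly scattering. Large, droplet-filled cells may also rupture during sorting, leaving fluorescent fragments and droplet clusters. The 100 µm nozzle and chilled tubes reduce damage without excluding it, and the debris and doublet gates act before the cells pass through the nozzle. The rerun merely repeats the selection criterion, so it cannot settle identity or survival.

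Now suppose that the dishes show little movement, or no difference between nocodazole and vehicle. That could mean that transport does not need microtubules, but dying cells or pigment granules in the wrong cell type could look the same. The medium band might survive better, yet it might also contain too few droplets to track. Scatter alone cannot rank these risks, and pooling would mix any poor fraction into all four dishes. Looking at the sorted cells takes minutes, whereas a failed imaging day costs another isolation.

The medium and high bands should be sorted into separate tubes, and a drop of each examined under the microscope with a viability dye before plating. The cells wanted are intact and dye-excluding, with droplets whose ultraviolet-excited fluorescence fades rapidly, as retinoid fluorescence does. If such cells dominate the high band, all four dishes should come from (b). If that band is damaged or contaminated and the medium band passes, they should come from (a). If neither passes, the remaining input should be sorted on violet- or ultraviolet-excited retinoid fluorescence instead.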